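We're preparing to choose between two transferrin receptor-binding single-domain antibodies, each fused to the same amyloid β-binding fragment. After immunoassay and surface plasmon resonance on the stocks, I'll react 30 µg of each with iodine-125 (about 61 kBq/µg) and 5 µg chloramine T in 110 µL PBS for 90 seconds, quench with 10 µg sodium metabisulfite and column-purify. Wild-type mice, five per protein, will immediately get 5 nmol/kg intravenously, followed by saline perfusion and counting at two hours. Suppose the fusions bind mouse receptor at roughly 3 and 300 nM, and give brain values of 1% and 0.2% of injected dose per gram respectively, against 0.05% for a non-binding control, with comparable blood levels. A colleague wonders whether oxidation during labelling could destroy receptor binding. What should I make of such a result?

The counter detects iodine-125 whether or not the protein carrying it still binds. Chloramine T can oxidise methionine and tryptophan, and iodination can alter a binding-site tyrosine, neither of which assays on the stocks would reveal. However, the reaction is brief and quenched, and labelling is light, at roughly one iodine per thirty molecules for a 40 kDa fusion.

The stronger evidence is the result itself. If binding had been destroyed, both fusions should lie near the control's 0.05%. They instead reach twenty and four times that value. Residual blood cannot readily explain this after perfusion with comparable blood levels, and free iodide enters brain too poorly to do so.

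Partial damage confined to the weaker binder could exaggerate the gap. After background subtraction, however, the values are 0.95% and 0.15%, so about 85% of that tracer would have to be inactivated, with the other spared, to conceal equal delivery. That is unlikely, and affinity already explains the order. The dose gives initial plasma concentrations of roughly 100 nM, falling thereafter, enough to occupy much of the receptor at a KD of 3 nM but only a minority at 300 nM.

The result supports retained binding and receptor-mediated brain uptake for both fusions. The 3 nM binder gives fivefold higher total brain uptake and is the one to take forward for this dose and time point. An immunoassay on the labelled material could quantify any modest loss of activity, but is unlikely to change the choice.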